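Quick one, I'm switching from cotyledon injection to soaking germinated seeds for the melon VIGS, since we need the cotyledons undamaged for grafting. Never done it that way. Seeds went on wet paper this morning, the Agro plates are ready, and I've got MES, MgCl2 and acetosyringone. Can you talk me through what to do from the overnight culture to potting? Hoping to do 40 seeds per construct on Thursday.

I'd soak peeled sprouts overnight at an OD600 of about 0.4, as a starting point since the optimum may vary with vector and variety. Don't carry over an injection density of 0.8 to 1.0, because in a day-long soak that can sharply reduce the share of plants silenced. Aim for radicles of 3 to 10 mm, usually two days at 28 °C in the dark. If they're ahead, hold them at about 18 °C. Start extra seed now if you have fewer than 60 per construct.

On Tuesday, pick colonies into 3 mL LB with your antibiotics. On Wednesday, dilute 1:100 into 50 mL with antibiotics, 10 mM MES and 20 µM acetosyringone, and shake overnight at 28 °C. On Thursday, pellet at 3,000 g for 10 minutes and resuspend in 10 mM MES (pH 5.6), 10 mM MgCl2 and 200 µM fresh acetosyringone. Adjust the OD to 0.4 and leave for three hours in the dark at room temperature. If your vector has two components, mix the strains equally.

Meanwhile, ease off the seed coats without nicking the cotyledons, keeping the sprouts moist. Put 20 in each 9 cm dish with about 5 to 10 mL of suspension, so the radicles are wet but the seeds are only half covered, because submerged sprouts suffocate. Leave them for 16 to 24 hours in the dark at 22 to 25 °C. Include empty vector, PDS and buffer-only dishes, with separate forceps for each.

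On Friday, rinse briefly in sterile water and pot about 1 cm deep, radicle down, in moist compost. Cover for two days and grow at 22 to 24 °C with 16 hours of light, since heat weakens infection. Expect PDS bleaching in the true leaves in two to three weeks. You may need to graft before then, so graft spares and keep some PDS plants ungrafted. The virus can also cross the union into the partner.

If few plants bleach, compare ODs of 0.2, 0.4 and 0.6 next time, or add five minutes of gentle vacuum before soaking. If the sprouts brown or stall, halve the OD and shorten the soak.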